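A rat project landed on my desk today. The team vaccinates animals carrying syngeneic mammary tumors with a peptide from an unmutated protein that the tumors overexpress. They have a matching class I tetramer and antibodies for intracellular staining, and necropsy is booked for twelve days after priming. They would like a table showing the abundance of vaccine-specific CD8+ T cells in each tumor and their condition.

The main decision is to avoid expressing cytokine producers as a share of tetramer binders. Tetramer needs adequate receptor density and affinity, and these self-reactive infiltrates may be short of both. Hours with excess peptide can still coax out some IFN-γ. I could lose more cells to failed staining than to failed cytokine production, and mistake a weak infiltrate for an excellent one.

First, I will draw blood, perfuse, and collect tumor and spleen. Perfusion limits circulating cells in the tumor sample. Part of each spleen will go through the tumor dissociation to expose artifacts.

Second, I will split every suspension. One portion is stained with tetramer at rest, and I will measure surface receptor levels on resting cells too. Another receives about 1 µg/mL peptide for five hours, with brefeldin A for the last four and CD107a antibody present during culture. A well without peptide supplies the cytokine background.

Third, I will draw generous CD3 and CD8 gates, since responders lower both. After subtracting each assay's background, I will plot the frequencies together and calculate tetramer percentage ÷ IFN-γ percentage. If blood sits near one and tumor falls below it, tetramer is probably undercounting in the tumor. That alone cannot separate low density from low affinity.

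Fourth, I will dilute peptide in tenfold steps, verify that responses level off at the top, and divide each by that sample's top-dose value. Tumor curves that sag at middle doses mean reduced functional avidity.

Fifth, I will compare IFN-γ brightness, TNF-α coproduction and CD107a among IFN-γ-positive cells in all three tissues. Spleen matters because a tumor can also blunt circulating cells. These results and the titration will fill the table's condition columns.

My expectation comes from a single mouse setting, and the mechanism is inferred. Strong receptors or long exhaustion could put tetramer ahead. I will therefore report the gap these rats show, apply no correction factor, and label neither count "total."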